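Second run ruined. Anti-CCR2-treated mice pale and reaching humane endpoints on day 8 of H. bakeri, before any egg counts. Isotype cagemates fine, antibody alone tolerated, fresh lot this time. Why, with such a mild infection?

My best bet is bleeding into the gut. Around days 7 to 9, H. bakeri larvae leave the intestinal wall for the lumen, each leaving a wound. CCR2-deficient mice can die with intestinal bleeding at this stage after a routine 200 larvae, possibly because monocytes are needed to contain and repair the damage, and your antibody may well do the same. That would explain the pallor, the timing and the need for both antibody and worms.

Pause dosing, involve your vet, and necropsy the next mice culled alongside isotype cagemates. Take blood for a spun haematocrit, platelets and a smear, and photograph the opened small intestine before rinsing it. These findings should separate the main possibilities:

- Low haematocrit with bloody or dark contents and haemorrhage around larval sites supports bleeding. Fix a duodenal Swiss roll to confirm it, and try fewer larvae.
- Normal or high haematocrit with peritonitis or bacteria cultured from the spleen suggests barrier failure and sepsis. Fewer larvae may help here too, whereas antibiotics would confound the experiment.
- Collapse and cooling within an hour of injection suggests anaphylaxis, which infection could promote. If you use the rat antibody MC-21, keep courses to about five days, since anti-rat antibodies also undermine depletion after that.

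Before a third full run, recount the inoculum and pilot three or four mice per group at a quarter and half of your larval dose. Check weight, paw colour and faecal occult blood daily from day 5, inspect twice daily on days 7 to 10, and agree earlier endpoints. Scheduled culls on days 6 and 8 would show whether bleeding starts with emergence. Confirm depletion using CD115 and Ly6C, because the antibody can mask CCR2.

If you need egg counts and your question concerns adult worms, start the antibody around day 11, after emergence. If it concerns larvae, finish on day 6 and count them in the wall, which measures establishment but not expulsion. Report survival beside any later counts, since a few survivors may be a biased sample. Keep everything from both failed runs, as a requirement for monocytes in surviving this infection could be a finding in itself.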